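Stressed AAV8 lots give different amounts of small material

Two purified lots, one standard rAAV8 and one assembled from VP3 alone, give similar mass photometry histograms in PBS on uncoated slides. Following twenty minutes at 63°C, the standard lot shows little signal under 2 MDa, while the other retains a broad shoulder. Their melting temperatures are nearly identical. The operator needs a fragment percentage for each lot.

The usual approach is to subtract a blank and integrate the shoulder, but this leaves in background that appears only when capsids bind and unbind. Heat makes standard capsids adhere, probably through exposed VP1/VP2 N-termini, which quiets that background. VP3-only capsids continue detaching and so seem more fragmented. The same change rules out subtracting unheated controls.

Inspect both signs of the mass axis for each lot, before and after stress. Using equal positive and negative capsid windows, find U = unbinding/(binding + unbinding). Expect values approaching one half for freely detaching capsids and near zero for adherent ones. If the shoulder and its negative counterpart rise and fall with U, suspect surface contacts. Their difference does not measure fragments.

Assign a fragment percentage only after sedimentation velocity at 230 and 260 nm detects something slower than capsids. Challenge any distinct genome-sized peak with nuclease, since heat can release real DNA. Do not take extra empties as proof of release without empty-free starting material or an internal standard, because full capsids may be lost preferentially.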